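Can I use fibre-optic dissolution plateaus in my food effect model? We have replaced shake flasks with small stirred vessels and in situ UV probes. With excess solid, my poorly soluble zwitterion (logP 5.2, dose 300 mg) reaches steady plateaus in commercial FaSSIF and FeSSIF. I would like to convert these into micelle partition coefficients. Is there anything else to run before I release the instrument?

Best answer: Run matched vessels with and without oleic acid and cholesterol, using 0.53 and 0.027 mg/mL respectively for fasted, and 6.5 and 0.72 for fed. Whatever the detector, omitting fatty acid can roughly double fasted solubility, exaggerating fasted exposure and shrinking the predicted food effect. Use pH 6.5 for fasted vessels and pH 5, 6.5 and 7 for fed, where the shift can reverse. Fit the standard pair and supplemented pair separately, then simulate both. Favour the supplemented coefficients tentatively. Evidence is sparse, so confirm your compound's direction and compare with fasted clinical exposure.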